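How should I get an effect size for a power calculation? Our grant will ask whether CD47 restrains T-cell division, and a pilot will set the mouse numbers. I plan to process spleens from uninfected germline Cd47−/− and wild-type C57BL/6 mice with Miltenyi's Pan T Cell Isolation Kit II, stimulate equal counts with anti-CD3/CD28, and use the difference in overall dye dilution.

That effect size would include other cells' behavior. Immature NK cells lack the kit's targets and are more abundant in knockout isolates, and NK1.1+ cells divide more in knockout cultures.

Stain both genotypes for CD3, CD4, CD8 and NK1.1 after selection and at harvest. Seed your T-cell target divided by the CD3+ fraction, and measure division in NK1.1-negative CD4+ and CD8+ cells. With sizable or unequal carryover, confirm the difference in further-purified cells, trying sorting first. Calculate mouse numbers from the T-cell difference and its variation between animals.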